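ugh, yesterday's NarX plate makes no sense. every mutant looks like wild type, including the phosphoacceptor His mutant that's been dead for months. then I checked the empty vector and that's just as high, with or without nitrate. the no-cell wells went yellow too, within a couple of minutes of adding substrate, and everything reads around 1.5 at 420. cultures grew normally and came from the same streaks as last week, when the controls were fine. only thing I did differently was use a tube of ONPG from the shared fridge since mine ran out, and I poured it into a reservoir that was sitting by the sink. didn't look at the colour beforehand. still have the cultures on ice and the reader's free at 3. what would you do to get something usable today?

I'd rerun from the cultures on ice with fresh ONPG and a new reservoir. Yellow no-cell wells put the problem in the reagents or plasticware, so your strains are probably fine. Colour developing over minutes suggests beta-galactosidase contamination, most likely from that reservoir, though the borrowed ONPG could be contaminated or already hydrolysed. Yesterday's plate can't be rescued by subtracting blanks.

1. Make ONPG from powder at 4 mg/mL in fresh phosphate buffer or Z buffer, borrowing powder if necessary. Allow 15 to 20 minutes to dissolve. It should be essentially colourless.

2. Before using any cells, mix it with your assay buffer and lysis reagent in a clean plate and watch for 15 minutes. If it yellows, replace those too and retest.

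3. Alongside, test the borrowed ONPG straight from its tube, and fresh ONPG that has been in the old reservoir. Whichever turns yellow identifies the culprit, but don't hold up the run for this.

4. Resuspend the cultures, reread OD600 and lyse fresh aliquots. Beta-galactosidase is stable, so a day on ice is usually fine.

5. Try wild type, empty vector and the His mutant, with and without nitrate. If they look like last week's, run the full plate at 3 with those controls and no-cell blanks.

6. Read A420 every minute for 30 to 60 minutes and use the linear slopes, normalized to OD600 and culture volume. For an endpoint assay, stop with sodium carbonate at pale yellow and record the time.

Start overnights from the same streaks today as well. If the blanks are clean but the controls look wrong, you can repeat tomorrow with fresh cultures. Label the shared tube as suspect so that nobody else loses a plate.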